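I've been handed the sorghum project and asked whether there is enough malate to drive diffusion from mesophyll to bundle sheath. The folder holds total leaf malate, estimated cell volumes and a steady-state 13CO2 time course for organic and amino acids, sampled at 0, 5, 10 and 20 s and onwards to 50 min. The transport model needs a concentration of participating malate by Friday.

My concentration scales with the active fraction, so that comes first. The labelling plateau only caps it: slowly labelled, non-photosynthetic malate could be included, making diffusion look too easy.

Aspartate is almost wholly active and should label roughly in step with shuttle malate. I'll regress percent unlabelled malate on percent unlabelled aspartate across individual 0–20 s samples. With intercept a, my pool is total malate × (100 − a)/100.

Labs' results vary and the gap might be small here, so I'll run the model with both estimates and see whether the conclusion changes.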